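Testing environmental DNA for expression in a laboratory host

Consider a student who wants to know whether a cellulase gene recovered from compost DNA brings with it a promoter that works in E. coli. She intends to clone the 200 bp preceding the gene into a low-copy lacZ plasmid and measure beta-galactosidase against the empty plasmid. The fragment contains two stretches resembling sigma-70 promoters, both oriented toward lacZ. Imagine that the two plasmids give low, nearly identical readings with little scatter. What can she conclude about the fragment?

From these two plasmids alone, she can conclude only that the question is unresolved. Calling the fragment inactive requires that inserting DNA leave the reporter's background unchanged. That assumption can fail when lacZ is carried on the E. coli chromosome, where an empty reporter can give about twice the signal of an insert whose promoter has been inactivated. A weak promoter can fill the gap and so escape notice, regardless of the precision of the assay. The effect has not been established for plasmids, which makes it a reason to measure the insert's background here and no basis for a numerical adjustment.

The appropriate control is the same insert with its promoters disabled. First, identify the −10 element of each candidate facing the reporter. Second, substitute thymine for the conserved adenine at −11, retaining the insert's full length and its junctions with the vector. Two candidates call for three constructs, one for each substitution and one carrying both. The last is measured directly because the outputs of neighbouring promoters need not add exactly. Third, introduce these, the intact construct and the empty plasmid into a single host strain, and assay at least three independent cultures of each in parallel.

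The fragment's activity and its standard error (SE) are then estimated as follows.

Activity = mean(intact) − mean(double mutant)

SE(activity) = √[SE(intact)² + SE(double mutant)²]

When the substitutions leave expression undiminished, the proper statement is that no activity was detected from the elements tested. The next step is to map transcription start sites, or to repeat the assay with any known repression removed.

When the substitutions reproducibly reduce expression, the position of the empty plasmid's reading does not alter the verdict. The student should conclude that the compost fragment has a promoter that functions in E. coli, and report the size of the reduction as her estimate of its activity.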